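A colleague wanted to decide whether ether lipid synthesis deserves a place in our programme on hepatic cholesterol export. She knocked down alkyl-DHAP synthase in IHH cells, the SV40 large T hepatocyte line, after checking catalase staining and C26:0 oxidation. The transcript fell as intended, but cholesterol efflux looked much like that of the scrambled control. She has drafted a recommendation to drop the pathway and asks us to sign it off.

Hold the recommendation and repeat the knockdown in cells shown to make plasmalogens, starting with control skin fibroblasts. IHH cells lack PEX7, which delivers alkyl-DHAP synthase to peroxisomes through its type 2 targeting signal (PTS2). Her scrambled control was therefore probably already deficient, leaving little for the knockdown to remove. Both of her checks pass in this line despite the defect.

If the decision requires liver cells, HepG2 must qualify first, because some stocks contain very little plasmalogen. Assay it together with control fibroblasts, using the ratio of C16:0 or C18:0 dimethylacetal to the corresponding methyl ester. In whichever cells she adopts, she should show that knockdown lowers this ratio before interpreting efflux.

She should also stain her IHH cells for thiolase and catalase together. Cytosolic thiolase with punctate catalase indicates selective PTS2 failure. Only one stock underlies the evidence, but she should presume hers is affected until tested. Plasmalogens influence cholesterol handling, although the consequences in IHH are unmeasured, so the present data cannot rule this pathway out.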